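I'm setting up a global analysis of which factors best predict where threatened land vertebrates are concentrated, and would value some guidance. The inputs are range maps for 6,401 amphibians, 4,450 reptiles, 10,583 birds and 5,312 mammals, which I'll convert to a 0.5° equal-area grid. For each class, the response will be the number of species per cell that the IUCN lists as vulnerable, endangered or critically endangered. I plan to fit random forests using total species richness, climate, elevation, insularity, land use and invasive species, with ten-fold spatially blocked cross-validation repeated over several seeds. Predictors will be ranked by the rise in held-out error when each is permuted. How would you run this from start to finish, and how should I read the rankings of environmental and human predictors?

Threatened species are a subset of total richness, so richer cells will tend to hold more of them, and richness will probably rank at or near the top. That would mislead if you wanted to rank causes of per-species extinction risk. Your question is where threatened species concentrate, however, and including richness lets the other variables show what they add beyond the size of the species pool. The design suits that purpose.

Match the maps to one Red List version, retain extant native ranges, and rasterise them in an equal-area projection with cells roughly 55 km across. Count threatened and total species per class using the same overlap rule, then aggregate the predictors to that grid and inspect their correlations.

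Choose spatial blocks at least as wide as the range of residual autocorrelation and assign them to ten folds. Fit each class separately, tuning within the training folds. Report held-out error alongside a richness-only baseline, and map the residuals. Permute predictors in the held-out data, both singly and in correlated groups, since related variables share importance. Summarise the proportional rise in error across folds and seeds, and use accumulated local effect plots to see direction.

Read a high environmental or human ranking as strong predictive value for threatened counts in held-out regions, with richness already in the model. Compare ranks within each class, and treat predictors that regularly swap places as tied.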